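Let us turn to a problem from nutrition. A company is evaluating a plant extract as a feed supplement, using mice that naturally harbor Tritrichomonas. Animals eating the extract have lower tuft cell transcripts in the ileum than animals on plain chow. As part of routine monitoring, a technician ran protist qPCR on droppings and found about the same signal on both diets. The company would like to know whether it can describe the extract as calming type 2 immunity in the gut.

Most people would say that the droppings match, so the stimulus matches, so the extract acts on the host. The weak link is the first inference. Droppings tell you what leaves the animal, and that can stay constant while the population in the cecum declines. Your supplement might simply be bad for protists.

So go to the cecum. Take its contents and a piece of distal ileum from each mouse, measure Tritrichomonas ribosomal DNA copies by qPCR, and graph tuft transcripts against them. Then fit expression against burden, diet and sex. Do the supplemented mice just slide down the same line? Then lower burden could explain everything. Do they fall below controls carrying similar loads? Now you have reason to investigate another mechanism.

You might suggest sampling ileal contents, but that qPCR is too erratic. You might suggest cecal succinate, but it can remain high while tuft responses fade.

I should add that this lesson rests on limited co-infection evidence. For a diet, check it by graphing both cecal and fecal copies against expression.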